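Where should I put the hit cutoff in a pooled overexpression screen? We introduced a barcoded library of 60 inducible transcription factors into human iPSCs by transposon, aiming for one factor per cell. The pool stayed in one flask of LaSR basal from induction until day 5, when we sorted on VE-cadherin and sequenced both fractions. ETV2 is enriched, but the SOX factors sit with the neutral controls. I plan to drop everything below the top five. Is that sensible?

No cutoff will recover a factor that had no chance to work in that flask. Barcode enrichment depends on conversion just as a flow percentage does, and you measured it in one medium without a passage.

Both choices can matter enormously. SOX17 can give around ten times the VE-cadherin-positive fraction after sparse replating, with the same induction and no growth factor added. ETV2 can go from converting a minority in LaSR basal to nearly everything in plain DMEM/F12. I would rerun it this way.

1. Divide the pool among LaSR basal, mTeSR and plain DMEM/F12, with identical prior maintenance and added growth factors. Induce at about 10% confluence, and include near-confluent comparisons and uninduced controls.
2. Keep replicate flasks undisturbed in each medium. On day 2, lift matching flasks with Accutase and reseed at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and doxycycline. Use enough area to preserve barcode coverage.
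3. Sort on day 5, count both fractions, and calculate enrichment against neutral controls within each condition. Keep any factor that reproducibly enriches in any condition.
4. Retest those individually, scoring VE-cadherin, CD34 and CD31 separately. Check that (positive fraction × cells harvested) ÷ (fraction replated × starting cells) improves along with purity.
5. Then tune density, doxycycline dose and induction length from three to five days, and compare E8 with TeSR maintenance. With SOX17, 25 ng/mL FGF2 from day 2 mainly supplies CD31. It is not known to rescue unpassaged cultures.
6. Validate in another line, including acetylated LDL uptake, tube formation and TNF-α induction of ICAM1.

Support for replating is largely limited to SOX17 in one line, and passaging may partly select converting cells, which is why you need the undisturbed flasks and counts. Drop a factor once it is verifiably expressed and stays low across media, densities and induction lengths.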